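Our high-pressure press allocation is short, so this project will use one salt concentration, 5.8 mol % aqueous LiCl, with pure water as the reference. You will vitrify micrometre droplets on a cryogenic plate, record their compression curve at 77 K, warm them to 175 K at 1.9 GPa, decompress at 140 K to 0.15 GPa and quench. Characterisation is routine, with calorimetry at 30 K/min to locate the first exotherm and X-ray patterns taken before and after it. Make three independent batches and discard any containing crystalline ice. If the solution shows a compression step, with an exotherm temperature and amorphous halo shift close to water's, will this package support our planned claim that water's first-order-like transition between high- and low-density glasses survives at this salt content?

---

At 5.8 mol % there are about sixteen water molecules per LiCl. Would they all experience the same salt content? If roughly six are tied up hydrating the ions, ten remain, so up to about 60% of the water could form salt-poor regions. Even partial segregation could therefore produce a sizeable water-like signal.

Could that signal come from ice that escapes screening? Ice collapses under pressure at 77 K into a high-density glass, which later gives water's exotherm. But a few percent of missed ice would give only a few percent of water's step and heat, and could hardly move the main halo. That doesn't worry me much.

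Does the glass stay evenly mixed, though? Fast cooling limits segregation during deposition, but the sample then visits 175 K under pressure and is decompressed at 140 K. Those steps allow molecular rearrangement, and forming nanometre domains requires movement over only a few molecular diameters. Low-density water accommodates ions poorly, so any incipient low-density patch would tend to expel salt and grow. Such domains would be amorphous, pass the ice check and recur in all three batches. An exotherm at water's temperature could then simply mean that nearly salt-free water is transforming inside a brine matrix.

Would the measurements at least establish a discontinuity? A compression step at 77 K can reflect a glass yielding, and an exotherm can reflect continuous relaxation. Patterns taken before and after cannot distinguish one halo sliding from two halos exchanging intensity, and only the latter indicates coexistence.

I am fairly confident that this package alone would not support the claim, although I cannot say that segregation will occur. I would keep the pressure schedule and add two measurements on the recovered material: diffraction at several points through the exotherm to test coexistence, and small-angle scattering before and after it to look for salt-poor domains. What could be claimed without them? A uniform glass that merely sheds its densification on becoming mobile could release the heat and shift the halo, with no component undergoing water's transition at all. Labs have reported mixed results on whether this happens in such solutions, but these data could not exclude it. The original measurements would therefore show only that the glass densifies under pressure and expands on warming.

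Could the added diffraction be ambiguous too? Amorphous halos are broad, so two that overlap while exchanging intensity might look like one sliding. Calorimetry offers an independent test, because two distinct glasses should soften at different temperatures, while a single relaxing glass should show much the same transition before and after.

So the package as planned will not support the claim. Follow the change by diffraction, using the scattering to check for segregation, and compare the first calorimetric scan with a rescan after heating just past the exotherm. Claim survival only if coexisting halos and two distinct glass transitions agree. I cannot predict the outcome confidently, since the concentration at which the transition disappears may depend on how the glass is made.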